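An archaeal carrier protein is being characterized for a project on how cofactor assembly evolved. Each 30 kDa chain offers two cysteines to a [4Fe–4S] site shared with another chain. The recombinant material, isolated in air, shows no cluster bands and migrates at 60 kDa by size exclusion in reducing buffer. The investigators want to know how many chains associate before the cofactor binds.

A column reports size, while visible absorbance reports cluster. With disulfides reduced, two species still predict a colorless 60 kDa peak: a true apo dimer, and two monomers joined by an invisible metal such as zinc. Better mass accuracy on the column cannot separate these explanations, so we must disturb the link.

A metal bridge requires metal. Overnight treatment at room temperature with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, should therefore yield 30 kDa, while equally concentrated untreated protein remains at 60.

It also requires ligands, so a folded cysteine-to-alanine mutant should give 30 kDa regardless of treatment. A true interface should survive both mutation and verified stripping.

If cluster can supply the link, anaerobic reconstitution after chelator removal should restore dimer, now colored, only in wild type. Together these outcomes establish an apo monomer.

Occupancy follows by counting. With N chains and a fraction f dimerized, there are fN/2 dimers. If only these carry cluster, at n apiece, total iron is 2nfN. Iron per two chains is thus R = 4nf, giving n = R/(4f).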